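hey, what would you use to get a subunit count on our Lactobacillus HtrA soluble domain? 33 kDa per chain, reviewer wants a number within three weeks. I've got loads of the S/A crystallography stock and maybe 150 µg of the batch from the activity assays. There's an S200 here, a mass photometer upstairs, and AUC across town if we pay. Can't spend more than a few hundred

I'd use the batch from your activity assays, and spend the money on one sedimentation velocity AUC run. The S/A stock could give you a convincing but wrong number. Inactive HtrAs often retain E. coli peptides that drive larger assemblies, and the mutation itself may do the same, so even stripped S/A can't stand in for wild type.

Gram-positive HtrA soluble domains can be monomers, and 33 kDa is at or below the mass photometer's detection limit. Keep 100 µg back for AUC and ask about price and slots now. Check a little on a gel first for self-cleavage, then run about 25 µg on the calibrated S200, with S/A at the same concentration for comparison. That's only supporting evidence, since shape affects elution, unless you can borrow a MALS detector.

The mass photometer takes a few micrograms and an afternoon, and could save you the fee if the wild type is clearly oligomeric. Dilute into filtered assay buffer just before measuring, and record three one-minute movies each at roughly 20, 50 and 100 nM chains, with a same-day calibration. Trimers will be 99 kDa, hexamers 198 and dodecamers 396. Oligomers can fall apart at these dilutions, so if counts are low or the distribution shifts with concentration, briefly crosslink at assay concentration (try 0.5 mM BS3 for 30 minutes in amine-free buffer), quench with Tris and remeasure.

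For the reviewer, report the mass, subunit count, concentration and which protein you used. If intact, active wild type comes out as a monomer, that's your number.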